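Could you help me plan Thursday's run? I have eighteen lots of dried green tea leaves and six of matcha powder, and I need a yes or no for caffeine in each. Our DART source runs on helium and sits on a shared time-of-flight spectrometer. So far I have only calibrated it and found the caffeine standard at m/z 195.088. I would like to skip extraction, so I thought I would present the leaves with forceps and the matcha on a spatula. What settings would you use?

Enclose both materials in filter paper. The gas can blow matcha into the inlet, and even intact leaves can scorch and shed fragments. Lodged debris could then make later lots look positive. Paper holds back solids while desorbed caffeine passes through.

1. Wearing gloves, fold a 7 cm qualitative cellulose disc (80 g/m²) in half twice to form a cone.
2. Put 10 mg of leaf or 20 mg of matcha in the tip. Clamp it shut without glue or staples.
3. Set the source 3 cm from the inlet. Fix the tip on the gas axis with a height stop, keeping the holder outside the stream.
4. Acquire for 30 seconds in positive mode with helium at 3 L/min. Start leaves at 350 °C with a 50 V grid, and powder at 200 °C with 350 V.

Tune height and temperature on triplicates until caffeine consistently exceeds a signal-to-noise ratio of 3, staying within 400 °C and one minute. Run empty cones at both settings and after strong samples, and inspect the interface. Paper often costs some sensitivity, so confirm important negatives by extraction and LC-MS/MS.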